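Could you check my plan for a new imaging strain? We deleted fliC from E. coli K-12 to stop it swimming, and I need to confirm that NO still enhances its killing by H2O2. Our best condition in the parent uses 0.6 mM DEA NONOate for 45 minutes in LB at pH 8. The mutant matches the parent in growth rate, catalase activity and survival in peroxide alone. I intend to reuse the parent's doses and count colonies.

Run the mutant beside its parent at your established doses, including 0.6 mM donor. Give each strain four treatments: no addition, donor alone, H2O2 alone and both together. Use independent exponential cultures, keep the vessels and volumes identical, and plate before treatment and at 45 minutes.

For each culture, calculate I = log10[S(both) / (S(donor) × S(H2O2))], with S as the surviving fraction. A negative value shows enhanced killing. Report the difference between strains with its confidence interval.

Carrying over a donor dose becomes risky when a mutant lacks catalase. High NO then has no catalase to inhibit, and its protective effect can cancel the sensitization caused by blocked respiration, which saturates at low doses. Such a strain needs a fresh titration with less donor.

Your mutant has the parent's catalase activity, so the main reason that 0.6 mM works is still in place. Its peroxide tolerance is also unchanged. You can go ahead as planned, and a clearly negative I will answer your question.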